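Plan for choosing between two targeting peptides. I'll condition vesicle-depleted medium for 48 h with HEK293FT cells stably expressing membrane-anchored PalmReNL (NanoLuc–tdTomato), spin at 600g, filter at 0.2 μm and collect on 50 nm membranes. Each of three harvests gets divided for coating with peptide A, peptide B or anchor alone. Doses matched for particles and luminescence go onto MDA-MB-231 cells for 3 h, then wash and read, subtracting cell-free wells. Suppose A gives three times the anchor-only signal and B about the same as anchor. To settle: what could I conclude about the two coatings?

Let's follow a vesicle. It buds carrying PalmReNL, which might alter its size or markers. But we split each harvest afterwards, so all three arms share that history. To reverse our ranking, the reporter would have to interfere selectively with one peptide, which is unlikely for a palmitoylated protein on the inner membrane face.

Once coated, our vesicle has three hours to bind a cell and perhaps enter it. Matched doses and cell-free subtraction take care of brightness and sticking to plastic. On the surface or newly internalised, it still glows, but in acidic compartments it dims and is eventually degraded. Could that hide a success for B? To equal A, B would have to deliver threefold more and then lose about two thirds of its signal relative to the other arms. That requires markedly different trafficking, which nothing here suggests, although a small gain could be hidden.

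So, if the pattern holds across harvests, we can conclude that A gives about threefold more cell-associated vesicle signal on MDA-MB-231 cells at three hours, while B shows no detectable advantage over anchor. We take A forward. The reading combines binding and uptake, so claims of internalisation, cargo delivery or tumour selectivity would need their own measurements.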